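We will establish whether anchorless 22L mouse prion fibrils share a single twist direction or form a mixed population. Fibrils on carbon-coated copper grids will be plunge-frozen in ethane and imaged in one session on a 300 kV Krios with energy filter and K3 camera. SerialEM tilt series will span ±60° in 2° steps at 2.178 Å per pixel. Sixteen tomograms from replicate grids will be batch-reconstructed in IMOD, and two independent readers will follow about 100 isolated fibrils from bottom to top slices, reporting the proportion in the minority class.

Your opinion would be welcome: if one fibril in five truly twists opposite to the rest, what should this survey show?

Handedness is read from how a fibril's features rotate through successive slices, so a mirrored camera image or reversed tilt convention could invert every call. To change the minority proportion, however, the inversion would have to affect only some tomograms. One session and one batch reconstruction make that unlikely. A uniform mirror merely turns 80:20 into 20:80, and turning a grid or fibril over leaves its handedness unchanged.

Blotting and adsorption to carbon could bend fibrils or favour one form, while plunge-freezing should preserve their structure. These steps are very unlikely to reverse a twist built into a stacked amyloid core. Selection, including the choice of isolated fibrils, would have to disfavour the minority more than twofold to reduce 20% to 10%, and nothing given suggests such a difference between fibrils of the same protein.

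The survey should therefore show a mixed population, with about 20 of 100 fibrils in the minority class and a rough 95% sampling range of 12 to 28. Opposite twists should occur within individual tomograms. A reference of known handedness is needed only to say which class is left-handed.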